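Dear student,

Unabsorbed sugar from a rich milk drink holds water in a runner's bowel. Score rehydration as intake minus urine, and that water counts as retained, although it is headed for the toilet. Comparing drinks in the same runner doesn't cancel the error, because the drink changes its size. Any background that responds to treatment can spoil a comparison in this way.

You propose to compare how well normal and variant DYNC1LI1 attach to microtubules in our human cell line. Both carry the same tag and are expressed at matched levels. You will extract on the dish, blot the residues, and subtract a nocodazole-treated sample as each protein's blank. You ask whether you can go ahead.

Your blank also supposes that treatment changes only one part of a total, and it fails if another part moves. Think of the residue as the runner and its nuclei as the bowel. Extra protein lodged there would inflate your blank, so a perfectly good binder could score below zero.

Expect that difficulty with this dynein subunit. Nocodazole strips tubulin from the residue but adds dynein, dynactin, BICD2 and LIS1, seemingly by recruitment to the detergent-resistant nuclear envelope. Unlike stool, that compartment isn't collected separately in your protocol, so you need a microscope. Confirm tubulin and MAP4 depletion, then image both versions with and without drug, before and after extraction. Score nuclear rim and microtubules separately, and label the blot difference "net change in retention".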